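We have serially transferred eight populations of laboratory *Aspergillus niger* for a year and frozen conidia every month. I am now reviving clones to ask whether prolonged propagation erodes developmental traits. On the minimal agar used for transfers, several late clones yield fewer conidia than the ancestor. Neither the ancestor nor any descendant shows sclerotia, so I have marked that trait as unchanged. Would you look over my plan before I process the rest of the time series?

An uninduced laboratory ancestor makes virtually no sclerotia even though it is capable of making many, so matching zeros cannot show that the capacity was retained. You need conditions under which the ancestor performs.

Plate ancestor and descendants on malt extract agar with Triton X-100 at 10 mL per litre (1%), and on the same agar without it. Your transfer medium cannot serve as the base, since the detergent fails to induce on minimal or complete agar. Distribute roughly 25–100 conidia over each 9 cm plate and grow them at 30°C with lighting held consistent.

After six days, count sclerotia at the edges of well-separated colonies under a stereomicroscope and express them per colony. Recheck at two weeks for delayed development. Note crowding and colony size, as evolved detergent sensitivity could resemble loss of the trait.

There are no firm benchmark counts, so include the ancestor on the same batch in about three independent runs. Report loss of Triton-induced formation only where a clone grows adequately and stays bare while the ancestor responds.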